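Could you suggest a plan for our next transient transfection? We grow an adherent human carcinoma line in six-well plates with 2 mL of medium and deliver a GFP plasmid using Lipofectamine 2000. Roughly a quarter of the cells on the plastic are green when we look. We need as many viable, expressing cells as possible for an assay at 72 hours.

Most people would begin by adjusting the lipid ratio, keeping serum and dropping antibiotics. None of those directly blocks the apoptosis that lipofection can provoke, and looking only at the plastic conceals the loss. I would add a pan-caspase inhibitor, which can leave you with more live cells and a higher percentage of green ones.

1. Pipette 4 µL of 50 mM Q-VD-OPh in DMSO into each 2 mL well to reach 100 µM.
2. After 20 minutes, add the complexes on top.
3. Keep the inhibitor on for 48 hours, replacing it whenever you feed. Then wash twice and continue in normal medium.
4. Pilot this in triplicate against 0.2% DMSO and untransfected cells, and see whether 10 or 30 µM works equally well.
5. Harvest the supernatant along with the monolayer. Multiply the total count by the dye-excluding fraction and then by the green fraction of those live cells.

The pilot matters because this has been shown in very few lines. Skip the inhibitor if your assay involves caspase-dependent biology.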